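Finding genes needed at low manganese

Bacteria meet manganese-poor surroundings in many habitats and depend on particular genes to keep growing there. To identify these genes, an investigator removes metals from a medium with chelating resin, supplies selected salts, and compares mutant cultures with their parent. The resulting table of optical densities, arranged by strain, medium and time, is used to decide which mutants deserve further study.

The choice of salts matters most. Replacing every metal but manganese invites false negatives, because iron at only 1 µM can restore growth to a mutant that tolerates manganese scarcity poorly. The generality of this effect is unknown, so the procedure includes a test for it.

Prepare Chelex-treated RPMI containing 1% casamino acids, and add 1 mM MgCl₂ and 100 µM CaCl₂. Withhold manganese, iron and zinc from both the overnight preculture and the limited assay condition. Inoculate at 1:100, with parallel cultures receiving each metal alone at 1 µM or all three together.

From blank-corrected densities before stationary phase, calculate R = mutant growth / wild-type growth. A candidate has R below one without supplements and nearer one with manganese. Additional rescue by iron indicates masking and is no reason for rejection.

Assigning the defect to manganese requires separate evidence, such as a larger defect in a background lacking manganese importers, judged against that background. Cellular manganese and a starvation reporter then help distinguish uptake from demand. Normal metal content with a stronger starvation signal suggests increased demand.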